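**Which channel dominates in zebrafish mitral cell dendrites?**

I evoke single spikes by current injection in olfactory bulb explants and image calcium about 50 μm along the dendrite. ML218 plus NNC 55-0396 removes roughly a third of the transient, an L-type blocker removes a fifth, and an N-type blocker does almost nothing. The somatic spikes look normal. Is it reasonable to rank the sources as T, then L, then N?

You can't rank them yet, because each drug may also change the dendritic spike, even when the soma looks normal. In mouse layer-5 proximal dendrites, your T-type mixture can lower the spike, probably reducing entry through other channels. N-type block can widen it by withdrawing BK potassium channel activation, and the extra influx can hide or outweigh the loss. Results differ between labs and may not transfer to fish, so check directly.

Load JPW1114 for 30 minutes, repatch without dye, and image voltage at your 50 μm site at 20 kHz with identical drug delivery. Correct bleaching and average about four trials in each of 8–10 cells. Compare heights, then align peaks and subtract control from drug. Judge differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak against prestimulus noise.

If widening starts in the first window, apply 1 μM iberiotoxin, add the calcium blocker, and calculate 1 − both/iberiotoxin. This estimates the share during a broadened spike. If the spike shrinks, call that share unresolved and try an unrelated blocker. Meanwhile, report drug-sensitive fractions and say that spike changes may contribute.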